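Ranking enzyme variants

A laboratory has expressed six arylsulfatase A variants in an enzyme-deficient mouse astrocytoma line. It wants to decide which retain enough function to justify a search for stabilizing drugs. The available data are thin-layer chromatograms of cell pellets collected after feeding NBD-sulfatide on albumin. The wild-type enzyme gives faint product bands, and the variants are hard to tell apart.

A ranking requires enough substrate going in and recovery of the products coming out. Sulfatide is anionic, so deliver it like DNA. For each 35 mm dish, dissolve 5 nmol NBD-sulfatide in 1.5 µL methanol, mix with 1.5 µL FuGENE HD, and add to the medium. Expect three to four times albumin's uptake, although evidence is limited and a side-by-side pilot is wise. Load for 6 hours, wash, and chase for 18 hours. Rank the variants by fluorescent products in the chase medium. These largely leave the cells, so pellets alone can make active variants look inactive.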